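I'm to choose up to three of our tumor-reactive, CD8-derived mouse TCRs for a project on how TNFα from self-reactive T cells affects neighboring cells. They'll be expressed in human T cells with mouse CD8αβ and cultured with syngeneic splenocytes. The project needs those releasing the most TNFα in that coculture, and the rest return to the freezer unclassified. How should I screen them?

Human CD8 works poorly with mouse MHC, but the mouse coreceptor covers that.

I'd be choosing receptors by one downstream response, and such readouts overlook activity that stops short of it. On splenocytes, self-reactive TCRs can give clear CD107a degranulation with hardly any TNFα, probably because antigen is scarce. That is why TNFα alone can't clear a TCR in a counterscreen.

But the harm requires someone to read a negative as safe, and I'm clearing nothing. A receptor that degranulates without releasing TNFα may well be in my set, and it would rightly lose.

So I'll run a human TNFα ELISA on the supernatants, with matched numbers of TCR-positive cells and the usual medium and irrelevant-TCR controls, then take the top three that exceed background.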